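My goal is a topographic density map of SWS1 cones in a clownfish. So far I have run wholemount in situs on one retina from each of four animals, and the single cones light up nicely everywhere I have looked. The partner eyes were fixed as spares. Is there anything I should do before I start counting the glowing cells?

Those glowing cells are the ones left after permeabilization, hot incubation and repeated washing. Such handling probably detaches some cones, so counting what remains can understate density and misplace peaks. Use your in situs to confirm, against brightfield in every region, that SWS1 is confined to single cones and present in virtually all of them. If so, build the map from your spares. Flatten them unhybridized with photoreceptors uppermost, count single cones by their shape at about 200 systematic random sites, and divide each count by the frame area in mm².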